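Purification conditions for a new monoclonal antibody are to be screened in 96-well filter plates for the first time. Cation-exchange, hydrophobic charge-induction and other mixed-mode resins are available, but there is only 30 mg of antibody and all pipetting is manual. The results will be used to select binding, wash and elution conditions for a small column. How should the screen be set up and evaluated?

Screen binding first, then washes and elution, using 10 µL of resin per well, duplicates and resin-free controls. Dispense from a dilute, constantly mixed slurry.

- Spend about 10 mg on binding, at 100 µg in 200 µL per well. Test pH 4.5 to 6 with 0 to 150 mM NaCl for cation exchange, pH 7 to 8.5 for charge induction, and pH 5 to 8 with 0 to 300 mM for other mixed modes. Shake for an hour, then spin.
- Use 8 mg on the best two resins, stepping salt up for cation exchange, pH down toward 3.5 for charge induction, and both up for cationic-protein-binding mixed modes.

Rank by A280 recovery and mass balance, then SEC monomer and host-cell protein. Choose the strongest wash that retains antibody and the mildest effective elution, and confirm on a 0.2 mL column with the remainder.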